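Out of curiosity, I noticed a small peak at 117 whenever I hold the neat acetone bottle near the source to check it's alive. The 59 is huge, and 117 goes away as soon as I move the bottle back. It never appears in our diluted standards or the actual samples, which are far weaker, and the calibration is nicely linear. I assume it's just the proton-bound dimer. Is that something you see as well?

Yes, that is almost certainly the proton-bound dimer, and it is very commonly seen with acetone in DBD and other atmospheric pressure sources. Two acetone molecules at 58 each plus a proton give 117. Forming it takes a protonated acetone meeting a second neutral molecule, so it rises much more steeply with concentration than 59 does. The vapour from a neat bottle is enormously more concentrated than your standards, which explains why it appears there and vanishes when you pull back.

How large it gets also depends on the interface. Warm capillaries and higher declustering voltages break the cluster apart, so a small 117 on your instrument could be a dominant one on somebody else's.

Nothing is wrong, and with a linear calibration and no dimer in your standards or samples, you can carry on quantifying on 59. If 117 ever turns up in an unusually strong sample, take it as a cue to check that you're still within the calibrated range. Just let 59 return to baseline after the bottle check before running a blank or a weak sample, since that much acetone can linger for a while.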